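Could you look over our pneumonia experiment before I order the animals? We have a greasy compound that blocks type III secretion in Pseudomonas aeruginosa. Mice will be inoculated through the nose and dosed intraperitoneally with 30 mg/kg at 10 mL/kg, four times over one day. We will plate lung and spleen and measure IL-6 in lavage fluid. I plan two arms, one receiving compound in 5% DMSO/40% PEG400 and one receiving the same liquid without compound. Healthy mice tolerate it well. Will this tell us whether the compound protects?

It may not, and the most useful change you can make is to replace that liquid. Your PEG400 is strong enough to halt Pseudomonas in culture, and your DMSO is strong enough to slow it. Given at a distant site, the pair can still reduce organ burden and inflammatory cytokines. Both of your arms might thus be partly treated, leaving your compound little to improve. No comparison between them will retrieve the lost benefit, and healthy mice cannot reveal the problem because they have no infection to suppress.

Here is the plan I would follow.

First, reformulate without either solvent. Dividing 30 mg/kg by 10 mL/kg gives a target of 3 mg/mL. Make up 2-hydroxypropyl-β-cyclodextrin at 10–20% w/v in sterile water, and stir in the powder itself, avoiding a DMSO stock. Check pH and tonicity, filter-sterilize once clear, and confirm that the concentration is right and holds through the dosing day. Should that fail, move to a hydroxypropylmethylcellulose suspension or corn oil, but never give those intravenously.

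Second, record growth curves of your challenge strain in medium alone, with each ingredient, and with the finished vehicle. Match the nutrients throughout, and watch for a reduced growth rate even if the cultures eventually turn turbid.

Third, give infected mice either the blank vehicle or an equal volume of saline, by the same four intraperitoneal injections, and measure both organ counts and IL-6. Proceed only if any difference is minor compared with what you hope the drug will do. This matters because the interference is known mainly from frequently dosed burn infections. Its size in pneumonia is uncertain, and the substitutes need vetting too.

Finally, run three arms: saline, vehicle and compound. If nothing except DMSO or PEG will carry the dose, keep cumulative exposure as low as possible and calculate animal numbers from the milder disease in the vehicle arm.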